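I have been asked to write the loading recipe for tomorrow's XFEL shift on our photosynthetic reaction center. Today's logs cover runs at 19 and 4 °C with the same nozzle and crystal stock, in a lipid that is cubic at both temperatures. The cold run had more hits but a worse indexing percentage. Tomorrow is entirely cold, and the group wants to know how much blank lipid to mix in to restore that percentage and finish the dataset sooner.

I may not need any. Cold can stiffen cubic phase, making a wider stream that bunches up under the pulses instead of snapping off. That extra thickness can about double hits, with overlaps lowering the indexing percentage while the indexed total climbs. Dilution could throw that gain away.

I'll multiply hit fraction by indexed fraction for each run and compare those products. Since this behavior is sparsely documented, I'll also check beam-on footage for lumps and failed images for multiple lattices. If both appear, I'll try multi-lattice indexing before changing the recipe.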